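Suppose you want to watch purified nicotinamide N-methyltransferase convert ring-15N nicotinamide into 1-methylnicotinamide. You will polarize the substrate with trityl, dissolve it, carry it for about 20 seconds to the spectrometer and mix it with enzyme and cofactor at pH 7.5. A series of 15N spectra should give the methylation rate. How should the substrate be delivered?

**1. Why not dissolve it in assay buffer?**

In at least one setup, nicotinamide's ring signal disappears during neutral transfer, even with D2O or a transfer magnet, whereas it survives at pH 12–13. Start by dissolving about 50 mg in 4 mL of pH 13 aqueous medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH.

**2. How does it reach the enzyme's pH?**

At the magnet, add about 10 μL of concentrated HCl per 500 μL, shake hard for about 4 seconds, add the enzyme and cofactor, and acquire immediately. Set the acid volume beforehand on unpolarized solution, because it can overshoot. Expect neutralization to cost about 80% of the polarization.

**3. Which route should the assay finally use?**

Labs get different results, so compare neutral transfer against basic transfer plus neutralization. Use one batch, match the EDTA, volume, route and delay, and confirm the final pH. Choose neutral if its signal is usable and at least as strong. Choose base if it clearly wins and leaves enough signal to follow methylation.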